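Keeping flies singly in sealed wells is supposed to tell you how long each strain lives. Change the plates weekly, though, and some strains die young, probably from mishaps with condensed water, while another does fine. You have treated them all alike, and ended up ranking their tolerance of your routine.

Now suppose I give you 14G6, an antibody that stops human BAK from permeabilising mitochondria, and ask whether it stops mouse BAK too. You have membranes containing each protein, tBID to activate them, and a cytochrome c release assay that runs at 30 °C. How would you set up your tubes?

Again you must choose one routine for two subjects, and what is harmless to one may cripple the other. Many of you would let the antibody bind on ice. That is your weekly plate change. Human BAK is the hardy strain, mouse BAK the sensitive one, and you would tell me, wrongly, that the antibody cannot inhibit it.

Flies won't tell you the remedy. You need to know that binding to mouse BAK is slow, possibly because a loop must swing aside, and that warmth helps. The antibody needs a head start, since you cannot undo release.

So put 5 µg into each 50 µL sample and allow 30 minutes at 30 °C before tBID. Run both species, with iced tubes for comparison. Keep some warmed tubes free of activator, with and without antibody, to check for spontaneous release. Then tell me whether it inhibits, and after which pre-incubation.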